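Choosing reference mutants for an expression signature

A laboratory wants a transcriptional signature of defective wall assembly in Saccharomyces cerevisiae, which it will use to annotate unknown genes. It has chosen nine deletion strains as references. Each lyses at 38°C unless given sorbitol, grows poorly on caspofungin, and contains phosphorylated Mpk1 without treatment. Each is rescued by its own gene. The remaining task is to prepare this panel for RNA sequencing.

First delete both GPD1 and GPD2 in each candidate, and see whether lysis, drug sensitivity and Mpk1 activation subside. Removing only one may leave enough glycerol synthesis to hide suppression.

This matters because trapped glycerol raises turgor, straining even a reinforced wall. Sorbitol offsets the pressure, heat adds stress, and caspofungin prevents reinforcement. Such a strain meets every entry criterion, including complementation, and would pass a false label to genes that match its profile. Complete the panel's validation as follows.

1. Score suppression in homozygous diploids where possible, since they lyse more clearly and acquire suppressors less readily.
2. Suspend washed log-phase cells in water at an A600 of about 0.7. Add Zymolyase 20T to 150 µg/ml and plot A600(t)/A600(0), including wild-type and enzyme-free controls.
3. Assay intracellular glycerol per unit of culture density in unstressed cells, with fps1Δ as the positive control.
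4. Sequence strains that digest rapidly, have normal glycerol and show no suppression. Reassign those with slow digestion, high glycerol and suppression to glycerol homeostasis. Label mixed cases "constitutive wall stress" and withhold them, since digestibility is not strength and defective walls can become resistant by remodeling.
5. Combine reassigned mutations with fps1Δ and compare growth at a semi-permissive temperature, searching near 34.5°C. Overproduction should worsen the fps1Δ defect, whereas impaired channel function should add nothing.
6. Confirm retention by following labeled glycerol release after hypo-osmotic shock, allowing for poorer loading. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite add support. Fps1 abundance is no guide, because poorly active channels can accumulate.

The pressure explanation rests on one strain background and on inferred turgor. Its frequency is unknown, so test every candidate. Any later addition that cannot activate Mpk1 should first be examined for a signaling defect.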